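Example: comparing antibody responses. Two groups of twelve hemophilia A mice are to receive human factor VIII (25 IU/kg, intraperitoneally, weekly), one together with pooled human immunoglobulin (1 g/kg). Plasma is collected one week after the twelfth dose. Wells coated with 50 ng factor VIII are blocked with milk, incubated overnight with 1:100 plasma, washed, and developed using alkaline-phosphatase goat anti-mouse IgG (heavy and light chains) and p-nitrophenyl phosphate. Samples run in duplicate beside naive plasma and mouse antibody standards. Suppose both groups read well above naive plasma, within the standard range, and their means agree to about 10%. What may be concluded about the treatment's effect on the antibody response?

The assay measures mouse antibody that binds factor VIII. Both groups responded, and because their readings lie within the standard range, the agreement is not simply two saturated signals.

Only the treated mice carry human immunoglobulin, so could it distort their readings? A week after dosing, plasma might still hold a few mg/mL, giving roughly tens of µg/mL in the well. That is about what normal human plasma supplies at a dilution of a few hundredfold. Very little of it recognises factor VIII, and that fraction generally binds weakly, so it should compete poorly with antibodies raised by twelve immunising doses. The rest is washed away. To hide real suppression, the trace left behind would have to replace much of a strong mouse signal while being detected only through cross-reaction of the anti-mouse conjugate. Neither masking nor added signal is likely to be large enough to alter the comparison.

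A 10% difference is small beside the usual variation between immunised mice. With twelve per group, a modest effect could be missed, so report the difference with its confidence interval, counting each mouse once after averaging its duplicates.

The conclusion is that pooled human immunoglobulin, at this dose and schedule, did not prevent or detectably change the factor VIII-binding IgG response measured after twelve doses.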